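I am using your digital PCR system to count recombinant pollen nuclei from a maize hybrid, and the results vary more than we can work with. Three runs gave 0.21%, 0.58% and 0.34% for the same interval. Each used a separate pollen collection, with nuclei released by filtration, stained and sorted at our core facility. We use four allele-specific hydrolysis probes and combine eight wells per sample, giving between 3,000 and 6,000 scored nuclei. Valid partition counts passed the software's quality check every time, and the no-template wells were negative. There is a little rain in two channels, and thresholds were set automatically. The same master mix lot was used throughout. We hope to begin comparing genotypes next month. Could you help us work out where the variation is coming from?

Much of this variation is probably counting noise. Your totals imply only about 6 to 35 recombinants per run, and a count of 15 has a 95% interval of roughly 8 to 25. Your spread is somewhat wide for chance alone, so thresholds or sample preparation may contribute too.

First, reanalyse all three runs with consistent manual thresholds and inspect each recombinant call on the 2D plots, since a few rain partitions could shift the result. If the runs converge, reduce the rain with an annealing gradient and five to ten extra cycles.

Next, check whether the highest run had heavier loading or more partitions with one, three or four alleles. Two parental nuclei sharing a partition can mimic a recombinant when alleles drop out, as can free DNA. If so, tighten singlet gating, handle the nuclei more gently and load fewer per well.

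No-template wells cannot reveal these false recombinants, which may rival real ones at rates this low. Their frequency varies between setups, so measure yours in every run with mixed pollen from the two parents, where any recombinant is false. Subtract that rate before comparing samples.

To locate any remaining variation, run one preparation in triplicate alongside separate collections. If only the collections disagree, standardise tassel stage and growing conditions.

For comparing genotypes, aim for at least 100 recombinants each, or about 30,000 nuclei, across four or more plants, with genotypes run side by side. With low background, that should resolve a twofold difference, while a 30% difference needs roughly three times as many. Report raw and corrected rates, including the background's uncertainty.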